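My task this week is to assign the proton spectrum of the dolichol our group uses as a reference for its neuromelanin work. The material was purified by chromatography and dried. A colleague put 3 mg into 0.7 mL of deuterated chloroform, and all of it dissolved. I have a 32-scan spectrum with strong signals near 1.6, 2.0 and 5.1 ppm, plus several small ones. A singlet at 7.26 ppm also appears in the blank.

Does this tube represent the material that was weighed? With neuromelanin itself, I could not assume so. Roughly 95% of that pigment stays solid in DMSO, and loosely held traces become disproportionately visible in the first extract. That is when successive extractions and diffusion measurements are worth the time.

Here all 3 mg went into solution. Nothing has been selectively enriched, and there is no residue to extract. An ordinary assignment against the blank will do.

1. I will phase the existing spectrum, correct its baseline and reference residual chloroform to 7.26 ppm. That accounts for the singlet shared with the blank.
2. I will mark any other blank signals. Water appears near 1.56 ppm in this solvent, so it could add to the neighboring methyl integral.
3. I will assign the signals around 1.6–1.7 ppm to methyl groups on double bonds, those near 2.0 ppm to allylic methylenes, and the one at 5.1 ppm to olefinic protons.
4. I will integrate those regions, expecting roughly 3:4:1. If the proportions look wrong, I will check water overlap and repeat with a longer relaxation delay.
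5. I will use COSY to confirm the connection between 5.1 and 2.0 ppm, and HSQC to check that the olefinic proton sits on a carbon near 125 ppm.
6. I will inspect the small peaks before calling any an impurity. Dolichol's alcohol end should give weak signals near 3.7 and 0.9 ppm. Anything still unexplained goes into the table as unassigned, with its integral.

The main peaks are already strong, so I see no need for water suppression or thousands of scans. I can collect a few more if the end-group signals are noisy. Then I will file the assignments with the solvent and temperature stated, since shifts may differ a little in the group's DMSO spectra.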